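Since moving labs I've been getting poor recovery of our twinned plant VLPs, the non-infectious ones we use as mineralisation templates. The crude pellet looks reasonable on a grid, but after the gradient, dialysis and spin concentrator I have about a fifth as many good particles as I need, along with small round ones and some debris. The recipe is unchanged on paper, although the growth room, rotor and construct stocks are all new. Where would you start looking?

I'd start with the purification, particularly the gradient, and a closer look at your crude images. A decent crude pellet followed by small round particles and debris suggests twins are being lost or splitting into single shells, although a grid says little about starting quantity.

Assuming yours are geminivirus-derived, true twins meet along a straight, full-width line. Two rounded shells side by side are "doubles", which can form even with wild-type coat protein, band alongside twins and seem to separate readily into singles.

Run one prep keeping samples of the crude, every gradient fraction, the tube bottom, and the material after dialysis and concentration. Compare equal proportions by coat protein gel or western, and count true twins, doubles and singles on grids. Falling protein locates a physical loss, while a falling true twin fraction with steady protein locates breakage. Mostly doubles in the crude points to assembly, which gentler handling won't fix.

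My suspects, in order, are these:

- The new rotor may put the band somewhere else. The same rpm and time can pellet the twins or leave them overlapping the singles. Compare g-force, k-factor and geometry with the old rotor, adjust the run, and pool by assay.
- The concentrator may be adsorbing or damaging them, especially if the membrane has changed. Spin in short bursts at 1,000 to 2,000 g, mix between spins, and rinse the membrane to recover what sticks. Alternatively, concentrate in the dialysis bag against dry PEG 20,000.
- The buffer may differ despite the recipe. Check pH at working temperature, since twinned capsids can be sensitive to it, and remove the gradient medium in steps. Leaving some crude overnight in dialysis buffer is an easy test.
- The plants may be making less. If coat protein per gram of leaf is already low, measure temperature and light at leaf height and try harvests two days either side of your usual one.
- The stocks may have changed what assembles. If singles or doubles are commoner in the crude than they used to be, sequence the plasmids and compare with the originals, since packaged DNA length and coat protein residues at the junction can influence twinning.

If your old lab has any good prep left, put half through your current purification and keep half untouched. Poor recovery implicates the process without waiting for plants, and good recovery sends you back to the growth room and stocks.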